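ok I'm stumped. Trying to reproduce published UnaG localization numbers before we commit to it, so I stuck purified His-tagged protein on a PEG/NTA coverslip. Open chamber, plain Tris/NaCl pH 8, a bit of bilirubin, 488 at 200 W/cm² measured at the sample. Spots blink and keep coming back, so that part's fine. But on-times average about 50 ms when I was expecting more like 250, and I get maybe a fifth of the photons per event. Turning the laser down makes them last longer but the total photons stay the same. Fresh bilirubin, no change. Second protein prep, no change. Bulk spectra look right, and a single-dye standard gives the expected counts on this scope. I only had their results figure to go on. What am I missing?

You're almost certainly missing an oxygen scavenger. UnaG switches off when its bound bilirubin is photo-oxidized, so air-saturated buffer shortens events and cuts photons together, roughly fivefold. Lower power just spends the same photon budget more slowly.

1. Add fresh glucose oxidase (0.5 mg/mL), catalase (40 µg/mL) and 10% glucose, with 50 to 100 mM Tris to resist acidification. Keep the bilirubin so blinking continues.
2. Fill and seal the chamber, then wait 10 minutes.
3. Compare with your open chamber at identical power and bilirubin. On-times and photons should rise together.

If the pH drifts, use PCA/PCD instead. If a gap remains, match their exposure and frame merging.

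Scavenge in live cells too, where it can also limit light damage. Use phenol-red-free DMEM with 75 mM HEPES (pH 8), 2% glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 to 1 µM bilirubin. Tolerance may vary, so check intracellular movement and viability for several hours afterwards. It may not suit oxygen-dependent processes.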